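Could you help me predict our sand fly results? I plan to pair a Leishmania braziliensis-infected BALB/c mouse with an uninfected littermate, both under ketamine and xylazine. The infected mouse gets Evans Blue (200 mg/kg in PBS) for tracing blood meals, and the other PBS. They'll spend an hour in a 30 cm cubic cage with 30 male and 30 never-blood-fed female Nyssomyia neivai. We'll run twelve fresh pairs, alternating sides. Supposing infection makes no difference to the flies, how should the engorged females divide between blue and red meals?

The label begins in the infected mouse's circulation, where Evans Blue binds albumin. Some enters tissues and colours the skin, but clearance is slow relative to a one-hour exposure. At 200 mg/kg, plasma should remain strongly blue, provided the dye has reached the circulation before exposure. Essentially none reaches the other mouse.

The next step is host choice. Dye always accompanies infection, so alternating sides cannot cancel a dye preference. To shift the split appreciably, however, it would have to change attraction or feeding substantially. Evans Blue is nonvolatile, and sand flies locate hosts mainly through carbon dioxide, odour and warmth, which should be similar in equally anaesthetised littermates. Bluer skin is unlikely to outweigh those cues. Uninfected pairs with one mouse dyed would test this directly.

The label then enters the midgut with the meal. Excretion removes mainly water and salts, leaving albumin-bound dye behind, and little digestion occurs within an hour. Males take no blood, and the females carry no earlier meals. At scoring, tiny blue meals could be misread as red, and mixed meals as blue, but both should be uncommon among engorged females feeding on motionless hosts and examined promptly under magnification.

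The engorged females should therefore divide about equally between blue and red meals. Individual cages may be quite lopsided, since few flies feed and feeding flies can attract others, but across twelve pairs the mean blue share should lie near 50%, with no consistent direction.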